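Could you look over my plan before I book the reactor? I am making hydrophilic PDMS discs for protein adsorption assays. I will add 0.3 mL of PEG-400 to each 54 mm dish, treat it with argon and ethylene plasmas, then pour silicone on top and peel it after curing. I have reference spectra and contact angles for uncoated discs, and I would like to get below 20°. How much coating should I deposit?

Use about 200 nm, with argon before and after, but change your filling step first. Your 0.3 mL stands about 130 μm deep, and you need 20–30 μm. Above roughly 50 μm, expect discs near 115°, probably because the buckled skin cannot touch bottom and collapses under the silicone.

1. Make each dish wettable with Ar/O2 plasma and note its empty mass.
2. Pour in about 2.3 g of PEG to cover the floor.
3. Prop it mouth down at about 35° under vacuum for 60 minutes.
4. Find the retained mass, m, in grams. For your 22.9 cm² floor, depth is 10,000 × m/(1.123 × 22.9) μm, so aim for about 51–77 mg. Wall residue makes this an overestimate.
5. Tune the draining time to that weight, then coat.
6. Cast only when the whole skin is matte and closed.
7. Rinse the peeled discs and test droplets at several positions.

The depth window comes from a narrow range of conditions, so confirm it on your first discs. Schedule assays within a week, as wetting weakens over months.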